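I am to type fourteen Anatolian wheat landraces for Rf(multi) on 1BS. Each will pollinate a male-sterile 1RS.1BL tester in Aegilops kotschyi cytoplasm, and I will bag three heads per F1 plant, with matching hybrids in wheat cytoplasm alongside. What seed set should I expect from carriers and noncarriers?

I would be judging one allele by the performance of a whole hybrid. Success in such a test shows that everything necessary worked, but failure doesn't say which part fell short. Each landrace contributes a full chromosome set along with its 1BS, so blaming empty heads on that arm could make me undercount carriers.

Noncarriers should give almost nothing, and carriers usually about 2 seeds per spikelet. But some carriers give nearly sterile F1s, even with fertile controls, then restore normally after a backcross at the same single dose. The evidence is limited, and nobody knows why it happens.

So I won't call any allele weak or absent yet. I'll pollinate sterile F1s with the 1RS.1BL maintainer, use markers to keep the roughly half that are 1B + 1RS.1BL, and score bagged heads beside a known single-dose restorer. Recovery to about 2 seeds per spikelet is the likeliest outcome.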